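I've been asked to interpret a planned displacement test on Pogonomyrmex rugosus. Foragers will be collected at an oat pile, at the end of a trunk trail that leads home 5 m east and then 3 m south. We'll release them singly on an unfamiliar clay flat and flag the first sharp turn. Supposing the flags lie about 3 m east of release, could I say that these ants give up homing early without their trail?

The way home has two headings, and our record stops as soon as the first one ends. With any sequence of movements, finishing one element and abandoning the whole thing look alike if observation stops at the transition.

The eastward run is my first element, and a southward run would be the second. The flags would be in the same places whether the ants went on south or wandered. I could end up claiming that they depend on the trail while discarding the best evidence that they don't.

In Veromessor pergandei, that first turn can be a change onto the next leg, made with no pheromone or familiar view. I don't know that Pogonomyrmex does it too, so flags alone would let me write only "reorientation". Nor does turning at 3 m out of 5 settle anything, since Veromessor switches at roughly 40–80% of the way to the corner.

I'll ask for the paths to be followed well past the flags, and test the next segment's headings with Rayleigh's Z = nr², for n ants and mean resultant length r. If they're directed, I'll see which bearing their 95% confidence interval includes. South would support retracing, and west would suggest backtracking. I'll call it search only if they scatter across a decent sample.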